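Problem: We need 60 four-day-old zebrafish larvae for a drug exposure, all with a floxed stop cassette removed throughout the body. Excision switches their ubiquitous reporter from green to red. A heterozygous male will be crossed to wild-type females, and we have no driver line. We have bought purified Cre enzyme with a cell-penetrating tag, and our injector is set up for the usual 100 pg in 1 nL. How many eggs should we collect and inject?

Solution: Raise the dose to 1 ng before counting eggs. At 100 pg of TAT-Cre protein, expect no visibly converted larvae however many you inject. That amount suits many mRNAs, which are translated repeatedly, but injected protein is never replenished.

On the morning of injection, check the stock's mass concentration and dilute it on ice to 1 µg/µL with ultrapure water. Put 1 nL into the cell at the one-cell stage. If unsure of delivery, lean towards 2 ng, because 0.5 ng gives mostly mosaics.

The carriers needed equal the larvae wanted divided by the product of the healthy and fully converted fractions. At 1 ng, that product is about two thirds, so 60 larvae require about 90 carriers. Allow 120 for a margin. Only half your eggs are carriers, so inject 240, and keep extra siblings as uninjected and mock-injected controls.

At four days, accept only healthy larvae that are evenly red with no green. This yield rests on one lot and one reporter, so check it on a small clutch before scheduling the exposure.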